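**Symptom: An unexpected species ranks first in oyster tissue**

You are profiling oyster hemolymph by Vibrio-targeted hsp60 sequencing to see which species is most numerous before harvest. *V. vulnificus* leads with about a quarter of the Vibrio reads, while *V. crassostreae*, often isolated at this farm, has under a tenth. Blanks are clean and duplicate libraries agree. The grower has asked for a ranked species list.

**Cause:** Reads come from extracted and amplified gene copies, and some species yield more per cell than others. *V. vulnificus*, like *V. cholerae*, tends to be overrepresented. Each has hsp60 on both chromosomes, although primer affinity may matter too. A quarter of the reads may mean only about half that share of cells, while *V. crassostreae* can be undercounted severalfold. Your ranking could be backwards, and duplicates would share the error.

**Remedy:**

1. Classify against references containing both hsp60 copies, and sum the copies within species.
2. Run even and uneven mixtures of counted cells of your main species through the entire workflow, including extraction.
3. From the even mixture, obtain e = read share / cell share.
4. Convert oyster read shares r with p_i = (r_i/e_i) / Σ(r_j/e_j), trying a range of efficiencies for uncalibrated species.
5. Rank species only where their differences exceed the errors left in the corrected uneven mixtures.

**Meanwhile:** Label *V. vulnificus* as probably overestimated. This expectation has not been verified in field samples, and your primers or strains may behave differently.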